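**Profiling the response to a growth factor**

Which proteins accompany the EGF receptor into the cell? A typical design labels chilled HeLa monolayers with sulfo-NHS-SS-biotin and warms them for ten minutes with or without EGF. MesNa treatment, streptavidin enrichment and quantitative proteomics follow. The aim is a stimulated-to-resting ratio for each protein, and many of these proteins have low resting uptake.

First, measure what remains on cells that are labeled and stripped without ever being warmed. This surviving surface biotin is enriched along with true cargo. It pads both sides of a ratio, so a protein with little resting uptake appears less responsive than it is.

Published values cannot substitute for this measurement, because some laboratories leave under 0.1% and others about 2% or more. Stain fixed, permeabilized cells with fluorescent streptavidin, and place their flow cytometry signals on a scale from unlabeled to cold, unstripped cells. Estimate uptake as warmed stripped minus never-warmed stripped. A 2% residual supplies about a tenth of the signal at 15% uptake, but half at 2% uptake.

Where this matters for the slowest proteins, incubate stripped, quenched, intact cells for 30 minutes at 0–4 °C with 25 µg/mL free streptavidin in Mg/Ca-PBS containing 1% BSA. Wash extensively before lysing without reductant. Check that background declines and corrected uptake does not.

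It remains uncertain whether this mask stays on during enrichment. With or without it, carry never-warmed cells through the whole procedure and subtract their peptide areas before forming any ratio.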